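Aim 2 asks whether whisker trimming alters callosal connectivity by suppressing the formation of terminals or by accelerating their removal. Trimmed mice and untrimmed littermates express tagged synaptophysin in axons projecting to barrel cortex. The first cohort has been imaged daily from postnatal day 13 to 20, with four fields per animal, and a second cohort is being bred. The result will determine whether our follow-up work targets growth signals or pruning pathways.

We will compare groups by net density change in the daily stacks and follow individual puncta only in rapid movies. At these ages, puncta move, divide and fuse within minutes. Matching them overnight would score each relocation as both removal and formation, so an effect of trimming on mobility could send us after the wrong pathway. The inflation is probably greatest in the earliest sessions. A size cutoff cannot prevent it, since large puncta are also mobile, and a looser match would confuse neighbors.

The daily analysis will proceed as follows.

1. We will align volumes by vessel shadows and count puncta in 3D with locked settings, initially accepting diameters of 0.5–5 µm.
2. Sessions with encroaching bone or shifted mean punctum intensity will be excluded.
3. We will calculate D = count/volume and percentage change as 100 × (D₂ − D₁)/D₁, using three-day bins if necessary.
4. Each field will be plotted before groups are compared, with fields nested within mice.

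The second cohort will also provide movies.

1. At each age, we will record a stack every 30 seconds for up to 30 minutes.
2. Steps above 0.1 µm/s in 3D tracks will count as movement, provided this exceeds stationary jitter.
3. The fraction moving within five minutes will be reported for small and large puncta, separated by a Gaussian mixture fit to diameters.
4. For movers, we will report speed, path length per movie duration and net displacement per movie duration.
5. Splits and mergers will each be expressed as 100 × events/(puncta × minutes).

These outcomes will establish whether trimming changes net accumulation or mobility, but they will not separate daily formation from removal. Without a postsynaptic marker, we will not call moving puncta synapses. Prior evidence is limited and the daily bias is unquantified, so our movies will also check mobility in this preparation.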